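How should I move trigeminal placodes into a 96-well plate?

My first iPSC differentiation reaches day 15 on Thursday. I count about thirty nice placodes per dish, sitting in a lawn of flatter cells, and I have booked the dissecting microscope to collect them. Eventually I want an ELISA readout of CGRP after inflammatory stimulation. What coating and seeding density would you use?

Best answer: Cancel the booking and take the lawn too. Those flatter cells seem to keep the neurons peptidergic. Placodes grown alone lose their early CGRP and become non-peptidergic, so you could wait six weeks for almost nothing to measure. Adding rat astrocytes recovers basal secretion but not the inflammatory response.

Treat the whole dish with Accutase and gently make a single-cell suspension. Plate on Matrigel at 200,000 total cells/cm², which is 64,000 per 0.32 cm² well. Use medium with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Don't tidy up afterward with antimitotics unless you have tested their effect.

From day 55, apply inflammatory soup or vehicle for 24 hours, with equal forskolin in both. Look for roughly three to five times more CGRP with soup, and include four hours of 80 mM KCl as a positive control.

This has had little validation, and the 96-well number is extrapolated, so try neighboring densities and compare overgrowth and evoked release.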